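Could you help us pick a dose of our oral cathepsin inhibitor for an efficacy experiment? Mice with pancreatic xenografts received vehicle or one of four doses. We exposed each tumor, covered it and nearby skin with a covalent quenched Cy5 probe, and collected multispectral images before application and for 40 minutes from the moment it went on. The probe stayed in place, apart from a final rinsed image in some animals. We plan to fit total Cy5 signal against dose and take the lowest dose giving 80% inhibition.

Separate activated from intact probe before fitting any dose curve. Intact probe emits light that your drug cannot suppress, so total Cy5 has a floor that makes inhibition look incomplete and could push you toward too high a dose. That floor moves as probe pools, drains or is consumed, which defeats first-frame subtraction. The two forms can, however, differ in spectrum.

Start with the references, all at identical settings. Read each mouse's autofluorescence and the empty stage from its pre-application image. Read intact probe from skin directly after application, and compare it with a tube of probe. Early tumor is unsuitable because activation can begin within a minute. Read activated probe from vehicle tumors at their peak, around 30 minutes. Remove the matching autofluorescence from both probe references.

Next, keep those spectra fixed and solve for nonnegative weights at every pixel and time:

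Signal = a·Activated + u·Intact + b·Tissue + s·Stage.

Total a over the treated tumor, subtract the pre-probe total, and divide by treated area, as well as by volume if it differed. Call this R. Analyze the rinsed images separately, because washing can remove half or so of the signal.

Then test the separation. Scaled to their peaks, the probe spectra should differ beyond replicate variation. Skin should register as intact, with little activated signal, while vehicle tumors rise. Add a control with a large excess of an established inhibitor, such as a hundredfold over probe, since concentration and solvent can shift spectra too. Expect it to remove most of the signal, though perhaps not all, and check that your 80% target is reachable.

Finally, calculate inhibition as 100 × (1 − R/mean vehicle R) at one common time and fit that against dose.

How much accuracy this adds has not been established, so see whether dropping the intact component changes your chosen dose. Should the spectra coincide or their weights swing against each other, rely on one dye spectrum, baseline subtraction and the inhibitor control.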